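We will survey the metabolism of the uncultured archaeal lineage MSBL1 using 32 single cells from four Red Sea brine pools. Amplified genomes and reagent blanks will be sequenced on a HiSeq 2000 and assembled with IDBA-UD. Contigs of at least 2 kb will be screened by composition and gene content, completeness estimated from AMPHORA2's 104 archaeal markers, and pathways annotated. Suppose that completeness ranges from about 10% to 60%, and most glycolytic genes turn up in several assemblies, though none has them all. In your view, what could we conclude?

The gaps are what single-cell amplification would lead you to expect. At 10–60% completeness, even an assembly at the top of the range has only a rough 1% chance of containing all ten genes of a pathway if they are recovered independently, though clustering improves those odds. Across 32 cells, most shared genes should nevertheless appear repeatedly.

The handling could affect this in two ways. Dilute sheath fluid or wash buffer can burst cells adapted to brine, while carried-over salt can inhibit amplification, and alkaline lysis can nick the single genome copy. These effects would reduce yield or favour sturdier cells. To mislead you about glycolysis, they would have to remove particular genes consistently, whereas the losses should be largely random. They limit claims about absence, but do not undermine the genes you recover.

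Amplification reagents can also bring their own DNA, and pooled libraries can exchange a few reads. Either could put the same gene into several assemblies. However, contamination would have to supply most of a pathway on contigs of at least 2 kb, pass your composition and gene-content screens, and escape the blanks. That is unlikely, and index misassignment is generally low on the HiSeq 2000. Checking that key genes have archaeal neighbours and are not merely identical, low-coverage copies from another library would settle any doubtful cases.

You could reasonably conclude that the sampled MSBL1 population collectively encodes most of an Embden–Meyerhof-type pathway, with incomplete recovery the likeliest reason that no assembly has it all. Present it as a composite reconstruction of metabolic potential, without claiming that every cell carries it. Because many of these enzymes also serve gluconeogenesis, a case for sugar breakdown should rest on the directional steps, particularly a sugar kinase and phosphofructokinase, including their archaeal ADP-dependent forms. Genes never recovered remain unresolved.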